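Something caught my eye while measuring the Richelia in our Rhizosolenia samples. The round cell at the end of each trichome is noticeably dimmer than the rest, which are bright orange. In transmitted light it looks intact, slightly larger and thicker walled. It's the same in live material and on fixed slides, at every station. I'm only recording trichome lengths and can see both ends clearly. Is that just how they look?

Yes, that's how they look. The round terminal cell is the heterocyst, where Richelia fixes nitrogen. It shuts down oxygen-producing photosynthesis to protect nitrogenase and loses much of its phycoerythrin, so it fluoresces less than the orange vegetative cells. The larger size and thick wall are normal too.

Carry on measuring, include the heterocyst in the length, and say so in your methods. If you measure from fluorescence images, check that end in transmitted light so you don't clip it.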